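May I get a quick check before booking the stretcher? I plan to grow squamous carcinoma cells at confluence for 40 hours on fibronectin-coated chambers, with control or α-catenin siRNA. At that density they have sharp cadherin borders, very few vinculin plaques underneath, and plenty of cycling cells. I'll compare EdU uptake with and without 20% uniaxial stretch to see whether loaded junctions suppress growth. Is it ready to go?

Think about everything that bears the load when the chamber lengthens, because your knockdown addresses only part of it. An intervention that presses an accelerator along with a brake may leave the speed unchanged, and then the brake appears useless.

Your proposed brake is the junction. The accelerator would be focal adhesion kinase (FAK), which stretch can activate at fibronectin contacts even when resting cells show almost no plaques. The two probably cancel in some cultures, so your control siRNA might show no suppression for α-catenin depletion to relieve. You would then write off the junctions too early. Experience elsewhere is inconsistent, so build in a test of this.

Before booking, change the design so that both knockdowns are compared with FAK inhibited, and add vehicle-only and inhibitor-only pairs. Put PF-573228 into the treated chambers, static ones included, two hours before stretching. Try 10 µM first, and settle on the lowest effective dose that preserves attachment and measurable proliferation. Stretch for six hours, then label with 10 µM EdU for two more without releasing the strain or removing the drug.

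In parallel chambers, image FAK phospho-Tyr925 at the basal plane, looking for a rise that the inhibitor prevents. Across four or more experiments, attribute suppression to junctions if it appears under inhibitor, survives control siRNA, and is lost with α-catenin siRNA.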